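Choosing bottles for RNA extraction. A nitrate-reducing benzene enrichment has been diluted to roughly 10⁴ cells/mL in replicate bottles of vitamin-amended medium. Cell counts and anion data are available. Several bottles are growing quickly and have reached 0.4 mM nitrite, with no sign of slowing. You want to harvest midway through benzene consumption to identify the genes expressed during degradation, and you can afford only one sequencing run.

Hold the harvest until benzene loss is measured. Dividing nitrite by 10–15 suggests that about 30–40 µM is gone, but these bottles have probably used little or none. Non-degraders can grow first, so extracting now could yield mostly their transcripts. Vitamins are their suspected donors, although that rests on timing.

To select bottles, follow benzene in each by gas chromatography, with uninoculated controls for physical losses. Include benzene-free and vitamin-free cultures to test where the nitrite comes from.

Plot nitrite formed against nitrate consumed. Watch for the slope to drop below one, and check that benzene starts falling there. No fixed nitrite concentration marks this point. Subtracting the early nitrite will not rescue the conversion, because the later yield can be low enough to understate consumption severalfold and make you harvest too late.

Harvest each bottle when about half its measured benzene is gone. Group samples by that stage, since replicates of equal age or density can differ widely. Keep some early bottles as a comparison from before degradation.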